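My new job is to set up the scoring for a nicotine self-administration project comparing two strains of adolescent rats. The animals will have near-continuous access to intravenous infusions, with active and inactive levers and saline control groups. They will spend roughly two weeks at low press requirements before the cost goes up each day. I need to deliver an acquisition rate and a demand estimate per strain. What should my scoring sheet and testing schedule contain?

Most people would start with one pass-or-fail column at the end of training and send only the passes on. That would lose animals I need. With 30 μg/kg infusions and 23-hour sessions, some adolescent rats take considerable nicotine without a dependable lever preference, then discriminate when the cost rises. Counting them narrows the acquisition gap between spontaneously hypertensive and Wistar rats. I cannot assume the same for other strains or doses, so my sheet has to show whether it matters for ours.

Two choices come before any data: how much intake is substantial, and which escalation sessions I will score. I will start the intake cutoff at the upper 95% confidence limit of the saline mean and adjust it to suit our preparation.

My first column will use the last three consecutive sessions before escalation. A rat passes if its active-to-inactive ratio averages 2:1 or better and its mean infusions lie above the saline limit for those sessions.

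The schedule is the crucial part. I need chambers for the passers and for rats that take substantial nicotine but fail only on preference. If all the failures take just saline-level amounts, none will advance, and the early classification will be enough.

My second column will mark retained rats that reach 2:1 in the escalation window. These are late acquirers, and their demand data go in. Without them I would be describing demand among early discriminators only.

Then I will work out the between-strain gap in percentage acquiring twice, with late acquirers first among the failures and then among the successes. If the number does not move, the rule makes no difference to that comparison.

I should resist calling the second rate the real one. Only failures get retested, so it can rise but never fall. One rate tells me who acquires early, and the other who qualifies given more testing. I will hand over both, with intake for every rat beside them.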